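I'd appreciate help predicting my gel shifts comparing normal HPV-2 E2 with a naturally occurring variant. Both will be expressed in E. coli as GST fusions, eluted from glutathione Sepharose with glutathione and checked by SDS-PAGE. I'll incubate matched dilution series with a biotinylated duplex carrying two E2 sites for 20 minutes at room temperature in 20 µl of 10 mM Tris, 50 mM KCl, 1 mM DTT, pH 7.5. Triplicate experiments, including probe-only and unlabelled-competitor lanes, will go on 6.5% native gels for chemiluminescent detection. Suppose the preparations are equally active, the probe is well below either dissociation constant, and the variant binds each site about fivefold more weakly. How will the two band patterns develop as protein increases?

What we see on the membrane is biotin, so each band tells us where the probe went, whatever is holding it. E2 binds each site as a dimer, giving us three expected species: free probe, probe with one dimer, and a slower complex with two.

Could GST be producing the shifts? It would have to bind DNA at concentrations similar to those at which E2 binds its own sites, and GST has no appreciable DNA affinity in that range. If E2 were inactive, we would expect essentially free probe. The tag is also identical in both proteins, so it is a poor explanation for any difference. GST does dimerise, which could link fusions and give some smearing or material in the wells at the highest concentrations, but that is unlikely to obscure the main progression.

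Let's take two similar, independent sites and call x the free protein concentration divided by the dissociation constant. Because probe is scarce, free protein is about equal to added protein. Free, singly bound and doubly bound probe then occur in the ratio 1 to 2x to x². At the normal protein's dissociation constant, we get 25%, 50% and 25%, while the variant gives roughly 69%, 28% and 3%. With five times more protein, normal E2 gives about 3%, 28% and 69%, and the variant has just reached 25%, 50% and 25%. Cooperativity would weaken the middle band and unequal sites would strengthen it, without changing the offset if both proteins share those features.

So in both series we expect free probe to fade, the lower shifted band to rise and then fall, and the upper band to take over. The variant should show the same band positions, with each stage needing about fivefold more protein, or a little over two twofold dilution steps. The difference will be clearest in the middle lanes, and the patterns will converge at saturation.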